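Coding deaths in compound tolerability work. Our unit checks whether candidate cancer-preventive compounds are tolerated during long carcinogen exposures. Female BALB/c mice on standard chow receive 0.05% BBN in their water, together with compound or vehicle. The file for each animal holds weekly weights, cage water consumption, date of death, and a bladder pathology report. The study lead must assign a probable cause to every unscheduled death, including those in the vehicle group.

Unscheduled deaths in these animals most likely arise when BBN induces invasive carcinoma in a renal pelvis or ureter. Close to nine in ten evaluable females have upper tract cancer by weeks 17–20, while fewer than one in five have bladder cancer. A clear bladder therefore cannot justify the code "toxicity."

1. Log weight, hunching, and bloody urine from the first month, and finish around week 17. Invasion can begin by two months, and perhaps a third may die early.
2. Take the bladder, both kidneys, and full-length ureters from every animal, including carcasses. Section normal-looking tissue too, remembering that tumors are often one-sided.
3. Enter "probable upper tract carcinoma" when histology shows invasion and drinking was normal. Otherwise, seek another cause. Do not assume renal failure, because that mechanism is unproven.
4. Give all groups the same recorded base diet. Delivering a compound in purified feed could itself change where tumors form.
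5. Run a vehicle pilot with our supplier and chow, because these expectations rest on limited evidence and the cause of early death is inferred.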